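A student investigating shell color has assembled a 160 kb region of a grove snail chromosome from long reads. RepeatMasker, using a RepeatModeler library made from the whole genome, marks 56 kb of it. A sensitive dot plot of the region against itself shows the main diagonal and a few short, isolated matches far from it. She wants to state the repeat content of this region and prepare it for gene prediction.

**1. What would most people do first, and when does it fall short?**

They would divide the masked length by the sequence length. This undercounts when long tandem arrays are present, since repeat libraries concentrate on interspersed families and RepeatMasker's built-in search concentrates on short units. Such sequence needs a Tandem Repeats Finder pass after interspersed hardmasking, with the extra bases both counted and softmasked.

**2. Which observation decides whether that applies here?**

The dot plot decides it. A long array would produce a dense square or closely spaced parallel lines along the main diagonal. Her plot has only isolated, distant matches, as expected from scattered element copies. There are no long arrays to recover, so the ordinary calculation is appropriate.

**3. What should she report and do next?**

She should report that 56 ÷ 160, or 35%, of the region is annotated as repetitive, and name the library used. She can softmask the existing RepeatMasker intervals and proceed to gene prediction. The figure describes this region alone, and should not be extended to the whole genome.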